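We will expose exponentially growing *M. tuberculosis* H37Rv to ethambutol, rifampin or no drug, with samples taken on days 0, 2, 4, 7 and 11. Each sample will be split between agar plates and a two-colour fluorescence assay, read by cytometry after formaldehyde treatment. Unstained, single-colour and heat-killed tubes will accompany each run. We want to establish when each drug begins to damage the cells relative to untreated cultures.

Each event's signals arise before fixation, when esterases convert calcein violet-AM and Sytox green enters damaged membranes. Formaldehyde preserves both. Intact cells also carry some green background, so quadrants based on unstained cells can undercount them.

**Gating.** Unstained cells will set the calcein threshold. The live polygon's Sytox edge will surround the complete live cluster in the dual-stained, untreated day 0 sample. Heat-killed cells will define the dead polygon, and the remaining region high in both signals will count as double-positive. Single stains and known live/killed mixtures will verify the layout.

**Baseline.** We anticipate 90–95% calcein-only and no more than about 5% Sytox-only, subject to confirmation in our medium. A starting value of 60–70% will trigger a review of gates and inoculum age, and will not be accepted as processing loss.

**Comparisons.** Each effect will be the treated percentage minus the same day's untreated percentage, because ageing alone produces double-positive cells. Survival will be judged from colonies, since rifampin-treated cells may retain calcein without being able to regrow.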